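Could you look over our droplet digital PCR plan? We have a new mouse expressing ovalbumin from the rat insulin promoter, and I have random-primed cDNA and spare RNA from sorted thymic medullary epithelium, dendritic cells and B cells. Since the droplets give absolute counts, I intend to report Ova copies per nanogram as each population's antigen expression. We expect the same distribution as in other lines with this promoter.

Droplets count cDNA from either RNA strand, and a shared promoter guarantees little. Ordinary qPCR finds thymic Ova only in mature medullary epithelium in RIP-OVAhi, but also in dendritic cells and other presenting subsets in RIP-mOVA, possibly through antisense transcription.

Survey all your fractions against nontransgenic controls. If unexpected positives appear, reverse transcribe their RNA separately with the reverse primer (sense, S), the forward primer (antisense, A) and no primer (background). Subtract background and report S and S/(S+A). This safeguard needs validating, so confirm by sense-detecting in situ hybridization.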